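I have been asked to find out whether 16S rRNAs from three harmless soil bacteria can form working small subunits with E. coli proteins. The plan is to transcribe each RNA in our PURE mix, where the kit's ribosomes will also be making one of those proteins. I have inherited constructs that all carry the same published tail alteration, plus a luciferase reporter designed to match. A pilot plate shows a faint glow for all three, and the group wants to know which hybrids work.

I expect hybrids to be feeble, so could the kit's ribosomes account for that glow? Some labs see no native translation from orthogonal Shine–Dalgarno sites, while others see about a tenth of normal. I can't borrow anyone's answer.

First I'll run native ribosomes alone on this reporter and on a normal one, with blanks. Candidate signal over normal signal gives me the leak. Then I'll test engineered subunits reconstituted without native 30S. Their candidate signal over the native candidate signal gives me discrimination.

If the inherited pair is quiet, I'll keep it. Otherwise, I could put the complement of the standard strong site on the reporter and complement each 16S's native anti-Shine–Dalgarno, checking antiparallel pairing and distance to the start codon. That pair needs purified bS1. It might bring leak down to background, roughly 2%, but that figure belongs to one E. coli setup, so I'll remeasure both ratios.

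Do I care if hybrids also translate the protein gene? No, I only need the kit's ribosomes to leave luciferase alone. Before calling any hybrid active, I want its glow to fall to background when I omit the 16S template.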